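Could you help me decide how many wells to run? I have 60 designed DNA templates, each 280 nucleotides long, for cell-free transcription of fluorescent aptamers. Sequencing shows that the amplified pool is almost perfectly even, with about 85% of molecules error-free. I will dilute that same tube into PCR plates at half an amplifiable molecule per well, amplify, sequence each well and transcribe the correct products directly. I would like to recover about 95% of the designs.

You can plan straight from the frequencies you have. Amplicon counts become overoptimistic when ligation, transformation and plating lie between the sequenced pool and the things being picked, because those steps can deplete some designs severely. Your wells draw molecules directly from the tube you sequenced, so that source of skew is absent.

At half a molecule per well, the Poisson probability of exactly one molecule is 0.5 × exp(−0.5), or about 0.30. The chance that a well holds a single perfect copy of a particular design is therefore 0.30 × 0.85 / 60, or 0.00425. Expected recovery from N wells is 1 − (1 − 0.00425)^N, which reaches 95% at a little over 700 wells.

Run two 384-well plates, for an expected recovery of about 96%. To account for small differences in abundance, replace 1/60 with each design's measured frequency and average the results. Use a high-fidelity polymerase, include a few no-template controls, and discard mixed wells. Any designs you miss will probably be chance omissions, so another plate is a reasonable way to find them.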